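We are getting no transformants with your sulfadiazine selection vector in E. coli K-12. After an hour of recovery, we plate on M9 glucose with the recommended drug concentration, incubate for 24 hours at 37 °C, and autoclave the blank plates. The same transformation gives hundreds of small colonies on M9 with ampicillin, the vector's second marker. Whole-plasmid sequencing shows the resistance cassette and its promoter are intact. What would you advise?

My best bet is that you are discarding the plates too early. Your transformants are still small at 24 hours on M9 with ampicillin, and sulfadiazine can slow even resistant cells further. Keep the plates at 37 °C for 72 to 96 hours, bagged against drying, and check daily. Include a no-DNA control to distinguish transformants from late background.

Meanwhile, spot dilutions of a few ampicillin transformants and the untransformed host on M9 with no sulfadiazine and with a quarter, half and the full recommended dose. If transformants grow at the full dose, the marker works, and the trouble is timing or recovery. Should longer incubation alone fail, extend recovery to two or three hours, then wash the cells in M9 salts so that rich medium does not carry over and antagonise the drug.

If they grow only at lower doses, check your stock calculation and use the lowest concentration that suppresses the host, since sulfonamides are much more potent on minimal medium. If they do no better than the host at any dose, suspect expression and check that the promoter is bacterial, as some sulfadiazine cassettes are designed for plants.

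To keep your work moving, select on ampicillin and then patch onto sulfadiazine. Those hundreds of colonies show that the transformation itself is fine.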